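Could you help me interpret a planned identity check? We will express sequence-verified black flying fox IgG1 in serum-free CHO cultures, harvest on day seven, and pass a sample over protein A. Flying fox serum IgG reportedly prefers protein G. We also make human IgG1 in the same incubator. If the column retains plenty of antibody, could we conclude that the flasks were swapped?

Bovine IgG would be most people's first concern, but your medium contains no serum to supply it. The weak point is that you are judging an individual by a description of its population. A pooled measurement blends the contributions of everything present, so a particular member can depart from it without anything being wrong. Your expectation comes from serum, whereas your flask holds a single subclass. Differences among subclasses are a plausible, though untested, reason for the two to disagree. Treating retention as evidence of a swap could make you discard a perfectly good culture.

Recombinant black flying fox IgG1 binds both protein A and protein G, so the correct antibody should stay on your column, just as the human one would. Choose your resin by the construct's subclass, which here means starting with protein A. Elute at pH 3.0, neutralise promptly, and look for bands near 50 and 25 kDa on a reducing gel. If you need to establish which antibody the flask contains, identify heavy-chain peptides by mass spectrometry, because retention on this resin cannot tell you.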